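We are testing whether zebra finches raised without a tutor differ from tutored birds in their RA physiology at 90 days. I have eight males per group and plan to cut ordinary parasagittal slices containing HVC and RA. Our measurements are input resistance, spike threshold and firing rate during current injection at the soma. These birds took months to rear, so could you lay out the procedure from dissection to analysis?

Your ordinary slices will do the job. Orientation needs special care when an experiment totals or counts HVC inputs by stimulating their tract. Fibers running out of the section are then lost from the response, and an oblique cut of about 26° may save more of them. All your measurements come from injecting current at the soma, so tilting should matter little.

1. Remove the brain under your approved procedure and place it in cold, oxygenated cutting solution. Divide it along the midline.

2. Glue each hemisphere flat on its medial face and cut 300 µm sections. Keep those with a large, healthy portion of RA, whether or not the tract from HVC is visible.

3. Give all slices the same recovery period, recording solution and temperature. Alternate birds from the two groups, and conceal their rearing history from the person recording if you can.

4. Block fast excitatory and inhibitory transmission so that background synaptic activity does not influence the comparison.

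5. Obtain whole-cell recordings in current clamp, balance the bridge, and apply quality criteria chosen in advance. Distinguish projection neurons from interneurons by their firing patterns and spike shapes.

6. Note any spontaneous firing, which is common in RA projection neurons. Then use holding current to bring each cell to the same subthreshold baseline.

7. Apply small hyperpolarizing steps. Calculate input resistance as the steady voltage change divided by the injected current.

8. Apply increasing depolarizing steps and plot firing rate against current. Measure spike threshold with one fixed criterion for the rate of voltage rise.

9. Compare groups using bird averages or a model that nests cells within birds, since neurons from one animal are not independent.

There is no need to spend any of these birds on optimizing the cutting angle.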